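When short reads fail to support a tandem duplication found with long reads, it is easy to assume that its junction looks just like normal DNA. Most such junctions are actually distinctive. Few error-free short reads cross them, probably because the regions sequence poorly.

The commonest clone from a plant's amplified transcripts can mislead too. Duplicated first exons can yield two transcripts that amplify unequally, probably owing to different untranslated leaders, so the abundant form seems rare until another forward primer is tried.

In each case, something present leaves little trace because the method handles it badly.

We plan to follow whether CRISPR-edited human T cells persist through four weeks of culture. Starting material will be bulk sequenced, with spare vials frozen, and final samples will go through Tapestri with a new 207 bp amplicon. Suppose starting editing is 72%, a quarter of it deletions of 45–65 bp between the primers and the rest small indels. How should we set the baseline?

This design compares a mixture across two recovery processes, so anything that the second recovers badly will seem to have declined. Our long deletions could resemble the unsupported junction or the neglected transcript, and we could mistake their loss for a growth disadvantage.

Droplet sequencing can substantially under-report deletions longer than about 40 bp in short amplicons, even with intact primer sites. Evidence is limited, and poor recovery of shortened products is only the probable cause. Unlike the plant case, it has no demonstrated primer fix, since longer amplicons remain untested.

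1. Flag expected products below about 170 bp. Ours would be 142–162 bp.
2. Plan on a single-cell baseline near the small-indel frequency, 0.72 × 0.75 = 54%. This estimates detection only.
3. Thaw starting cells, run both assays on them, and compare indel-length histograms.
4. Measure persistence against that single-cell baseline. If long deletions are depleted in it, follow them by bulk sequencing at both time points.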